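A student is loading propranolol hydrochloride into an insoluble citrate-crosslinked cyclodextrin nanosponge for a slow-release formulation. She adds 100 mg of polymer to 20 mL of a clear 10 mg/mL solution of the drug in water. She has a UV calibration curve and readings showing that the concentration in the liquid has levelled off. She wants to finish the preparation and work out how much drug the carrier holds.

Most people would stay with water, collect the polymer and assay it, and here that is right. The reason follows from how uptake arises.

Drug reaches the network through the liquid. If a mass m is added to a volume V, and its solubility is S, the dissolved concentration cannot exceed the smaller of m/V and S. For a poorly water-soluble drug, S is far below m/V, so most remains as crystals. That is when a concentrated ethanol solution can load much more, despite weakening cavity binding.

Her solution was clear at 10 mg/mL, so all 200 mg was already available. Ethanol could supply no more at that dose, and it would reduce the hydrophobic drive into the cavities.

She should therefore filter off the polymer and dry it. By conservation of mass, uptake is V × (initial concentration − final concentration). Because a small difference between large readings is imprecise, she should confirm it by extracting a weighed portion. Subtracting the drug found from that portion's mass gives the carrier mass, and percentage loading is 100 × drug mass / carrier mass.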